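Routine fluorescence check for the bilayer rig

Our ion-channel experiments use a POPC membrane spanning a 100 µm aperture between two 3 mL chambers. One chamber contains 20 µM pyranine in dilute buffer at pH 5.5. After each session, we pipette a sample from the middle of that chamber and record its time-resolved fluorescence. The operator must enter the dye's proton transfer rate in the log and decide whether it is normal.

1. Confirm where the sample came from, because that sets the expected rate. Pyranine enclosed in small POPC vesicles can lose its proton about half as fast as usual, apparently through contact with abundant inner-leaflet lipid. Our sample comes from milliliters of open solution beside one tiny membrane, so use the normal bulk value of about 9 ns⁻¹.
2. Measure the sample as drawn. Gel filtration serves to separate trapped dye from external dye, and there is no trapped population to recover here.
3. Set excitation near 400 nm and emission to 440–470 nm. These settings follow the protonated form, which is plentiful at this pH.
4. Fit the early part of the trace, letting the rate vary from 9 ns⁻¹. Include the instrument response, since the decay takes only about 110 ps, and keep the late tail separate, since it reflects recombination.
5. Log a result near 9 ns⁻¹ as normal. That is how freely dissolved pyranine behaves, and it calls for no further controls.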